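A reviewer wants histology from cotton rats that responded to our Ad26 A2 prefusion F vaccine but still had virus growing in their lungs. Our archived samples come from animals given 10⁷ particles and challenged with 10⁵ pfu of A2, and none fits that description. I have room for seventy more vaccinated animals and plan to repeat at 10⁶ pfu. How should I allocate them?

Keep the inoculum at 10⁵ pfu, switch to RSV B Wash 18537, and vaccinate most animals with 2×10⁵ to 6×10⁵ particles, favoring the bottom of that range. Both changes are necessary. Responders resist A2 so completely that tenfold more gives almost no breakthrough, while tending to raise alveolitis even in controls. They also resist the B strain once the vaccine dose reaches about 10⁶ particles.

That window rests on one vaccine and one B strain, so first test your lot in two- to threefold steps, aiming for about 75% seroconversion. Divide the number of seropositive, infected animals you need by their pilot fraction, and add a margin. Expect half at best to qualify.

Bleed before challenging at week seven, and take lungs five days later. Either binding or neutralizing antibody counts as a response. Compare infected responders, protected responders and infected nonresponders individually with mock, prior-infection and formalin-inactivated controls, confirming that the last has significantly more alveolitis than the other two. Reserve one group for a protective dose, since pathology can occur without culturable virus.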